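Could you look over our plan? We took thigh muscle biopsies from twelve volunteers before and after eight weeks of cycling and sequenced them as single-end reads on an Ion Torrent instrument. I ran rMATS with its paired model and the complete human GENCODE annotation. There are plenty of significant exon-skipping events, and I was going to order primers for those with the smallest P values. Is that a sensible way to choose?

Before ordering, establish that both forms of each event exist in muscle. Pairing and your choice of sequencer do not alter how rMATS draws event templates from the annotation. GENCODE includes isoforms muscle never expresses, which can add significant calls, both real and structurally false. The false ones probably borrow changing reads from overlapping transcripts, and some survive very small P cutoffs.

Using your existing alignments, rerun with only the isoforms supported before or after training. Match the lists by coordinates, allowing swapped path labels, and flag events found only with full GENCODE. Do not automatically drop them.

Then examine inclusion and skipping separately. Each whole path should fit a transcript known from muscle long reads or independent muscle data. Otherwise, pool all biopsies and demand split reads on the skipping junction and on each inclusion junction individually.

For both annotations, report the unsupported share of significant calls at several minimum read counts. This screen is not a validated filter, so use your RT-PCR to confirm the supported events that matter most.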